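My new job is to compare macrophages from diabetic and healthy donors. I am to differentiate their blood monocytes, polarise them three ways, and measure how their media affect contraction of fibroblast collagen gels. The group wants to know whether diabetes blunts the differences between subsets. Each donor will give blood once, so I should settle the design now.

What would blunting look like? The three subsets would give similar gels. But the routine wash before collection can produce that picture too. Macrophages from a monocytic line give distinct compaction through their first-day medium, yet no clear differences through medium made after washout. I don't know whether primary cells share that behaviour, so I need 0–24-hour and 24–48-hour samples from both donor groups.

The first sample will contain my polarising agents, and LPS plus IFN-γ changes compaction by itself. That means incubating each set of agents in empty wells for a day and testing those media beside plain medium. Serum boosts contraction, so every gel gets the same amount.

If the later samples separate healthy subsets, I can work with them. If only the earlier ones do, over and above the agents, I'll measure their factors and try agent-free cocktails for each donor group.

I can't recover discarded medium, so I'll bank both collections from every donor and compare the windows first.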